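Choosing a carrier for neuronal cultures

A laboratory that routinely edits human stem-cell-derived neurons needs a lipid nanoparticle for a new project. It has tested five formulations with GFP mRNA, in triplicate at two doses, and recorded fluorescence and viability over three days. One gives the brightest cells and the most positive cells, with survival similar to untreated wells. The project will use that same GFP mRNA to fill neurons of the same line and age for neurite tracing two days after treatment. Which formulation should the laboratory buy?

The laboratory should buy the brightest formulation, after an ordinary check of reproducibility. Fluorescence rankings become unreliable when the reporter stands in for a different payload. Particles that deliver a short GFP transcript well may, for example, fall behind when they must deliver long Cas9 mRNA together with a guide. Here the transcript in the screen is the transcript the project will use, in the same cells, and fluorescence is the desired outcome. The screen has measured the relevant performance directly.

Selection therefore proceeds in the usual way.

1. Take the readings from day two, when tracing will be done. Compare wells that received equal RNA doses and were measured with the same settings, within the detector's range.
2. Subtract the background of untreated neurons from each well's median fluorescence, then average the three replicates. Dividing one formulation's average by another's gives their relative brightness.
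3. Consider the fraction of positive cells and their viability. In this case the brightest candidate also labels the most cells and preserves survival, so there is no conflict to resolve.
4. Choose the lower of the two doses if it makes fine processes easy to follow, and otherwise use the higher. Check that the neurites look intact, since their shape is what the project will measure.
5. Confirm the chosen condition with a fresh particle preparation and another differentiation, then place the order. If a runner-up falls within batch variation of the leader, take whichever is gentler or cheaper.

There is no reason to load these candidates with Cas9 or to spend two weeks waiting to sequence a target. Editing efficiency has no bearing on how well a neuron can be traced, and the existing measurements are sufficient grounds for setting the clearly dimmer formulations aside.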